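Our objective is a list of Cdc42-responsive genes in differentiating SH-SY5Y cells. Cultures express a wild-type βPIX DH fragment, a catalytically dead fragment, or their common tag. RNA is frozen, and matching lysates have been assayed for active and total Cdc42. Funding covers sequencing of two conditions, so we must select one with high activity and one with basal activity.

Selection will follow measured activity, calculated as active/total Cdc42 relative to tag alone. The dead fragment cannot be presumed basal. Myosin II suppresses Dbl-family exchange factors by holding their DH domains, and an inactive competitor can set them free. Sequencing wild-type against dead could thus cancel the very genes we seek. Because published findings are mixed, we will first establish whether both fragments elevate Cdc42-GTP at comparable expression. If so, we will sequence wild-type against tag alone and treat hits as candidates until their Cdc42 dependence is confirmed.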